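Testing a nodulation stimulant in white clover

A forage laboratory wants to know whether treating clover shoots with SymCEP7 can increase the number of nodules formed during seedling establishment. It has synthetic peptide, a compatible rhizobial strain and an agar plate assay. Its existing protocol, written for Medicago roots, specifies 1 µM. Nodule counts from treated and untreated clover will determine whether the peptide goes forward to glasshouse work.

A working concentration belongs to its route of delivery. Peptide supplied to roots is largely held outside the endodermis and needs about two days to appear in the vasculature. Shoot application avoids this barrier, which probably explains why far less is required.

Too much can reverse the response. On the petioles of plate-grown Medicago, SymCEP7 stimulates nodulation between 10 pM and 10 nM, appears inactive at 100 nM, and makes nodules fewer and later at 1 µM. White clover also responds positively to 10 nM on the shoot, but its inhibitory threshold is unknown. Testing 1 µM alone could therefore eliminate a useful compound. The laboratory should proceed as follows.

1. Raise seedlings on nitrogen-free agar slopes so that no shoot touches the medium.

2. Assign about 24 plants to water and to each tenfold concentration from 1 pM to 1 µM. The 10 nM group serves as the positive control.

3. At four days old, apply 10 µl to the cotyledon petioles. Restore that volume daily for five days, making sure none runs onto the roots.

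4. Give the first drop at or before inoculation, because the susceptible root zone stays responsive for only about 48 hours. Root-treated comparisons must begin at least 48 hours before inoculation. This schedule rests on limited Medicago evidence and can be checked with staggered starts.

5. Record nodules as they emerge and at 14 days.

6. Analyse concentration as a categorical factor, with two-sided comparisons against water, since a steadily rising model cannot describe a reversal. Repeat with a new sowing.

7. Check whether 10 nM raises shoot miR2111 precursor expression at 48 hours. Where a receptor mutant is available, confirm that it loses both this response and the extra nodules.

A negative outcome calls for weaker solutions before rejection. A positive one applies to plates, and the curve must be measured again in the glasshouse.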